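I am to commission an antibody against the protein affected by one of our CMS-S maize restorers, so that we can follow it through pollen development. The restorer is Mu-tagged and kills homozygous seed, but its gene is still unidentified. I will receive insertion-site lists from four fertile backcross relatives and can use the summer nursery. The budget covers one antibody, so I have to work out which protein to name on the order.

The order depends on getting the gene right, and I could lose that gene at the first filter. Since only restored pollen works, I'm tempted to require the insertion in all four plants. But the causal insertion sometimes goes undetected in one. That could be a detection miss or a mislabeled sample. It could also be a new restorer, since these arise at many loci, although there is little direct evidence for that explanation and no established rate.

First, I'll keep everything present in at least three plants. A perfect match gets tested first, and the near misses follow if it fails.

Second, I'll genotype the fertile relatives by PCR and rerun negatives with controls.

Third, I'll cross each confirmed fertile noncarrier to a CMS-S carrier and inspect the ears. Normal kernels point to a different restorer, and that plant stops counting against my candidate. About half defective kernels means the same locus, so I would suspect a linked gene or another lesion in the candidate. This cross is informative because our restorer has a seed phenotype.

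Fourth, I'll separate linked candidates, since even a distant insertion on the same chromosome can survive the filter. I'll pollinate a CMS-S carrier with a normal-cytoplasm nonrestorer, genotype the offspring, and look for the recombinant class with roughly half its pollen filled with starch. I need several plants per class, because recombinants without the causal insertion can fill some grains without shedding them, and a stunted carrier can score low.

Fifth, I'll obtain independent alleles and check that they restore fertility and fail to complement the seed defect. If an insertion in the 5′ untranslated region gives no phenotype, I'll treat it as inconclusive.

I'll order the antibody against the product of the gene that passes this last test, even if it began as a three-plant match.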